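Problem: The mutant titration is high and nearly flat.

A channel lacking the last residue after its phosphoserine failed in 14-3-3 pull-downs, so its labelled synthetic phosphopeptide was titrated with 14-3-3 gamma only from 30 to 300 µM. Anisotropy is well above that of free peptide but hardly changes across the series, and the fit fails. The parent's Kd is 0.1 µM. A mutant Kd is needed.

The range was chosen from a pull-down, which requires cellular phosphorylation. This deletion can reduce phosphorylation while weakening binding only moderately, so your fully phosphorylated peptide is probably saturated throughout. It may even outbind functional native tails.

Multiply the parent's Kd by about 3 to 25, giving 0.3 to 2.5 µM. Because support for that factor is limited, titrate broadly, from 1 nM to 100 µM, and refit. Assess phosphorylation independently with a short kinase incubation and a phosphate-affinity gel of the lysate before blaming affinity for the missing band.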